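A detector cannot tell whether light has been changed by its intended target or by something else in the sample. Cell biologists meet this when counting cells that make green fluorescent protein. The drug trans-Ned 19 can glow in the same channel, so cells without the protein score as positive against drug-free controls. The error repeats faithfully, because the controls always lack its source.

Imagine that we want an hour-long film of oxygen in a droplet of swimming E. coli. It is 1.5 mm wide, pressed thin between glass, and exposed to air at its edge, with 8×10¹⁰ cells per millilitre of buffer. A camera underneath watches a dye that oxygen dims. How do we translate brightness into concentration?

The bacteria, like the drug, can alter what reaches the detector. More than about 300 micrometres from the edge, they exhaust the oxygen, stop swimming and sink into a veil over the lens's view. The resulting dimness suggests oxygen just where there is none.

The cell biologist can add the drug to the controls, but adding bacteria to well-mixed standards creates no veil. Instead, take an ordinary bright-field picture with each frame and outline the dense core, checking up close that its cells are still. Redraw it every time, since it can form in minutes and later erode. Label it as inferred to be oxygen-free, and translate brightness only in the surrounding ring of swimmers.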